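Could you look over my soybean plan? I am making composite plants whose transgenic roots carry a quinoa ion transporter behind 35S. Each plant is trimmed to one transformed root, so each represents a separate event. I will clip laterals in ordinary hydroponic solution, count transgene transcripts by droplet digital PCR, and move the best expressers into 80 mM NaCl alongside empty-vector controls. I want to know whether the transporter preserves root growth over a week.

Postpone choosing plants until you have counts from salted roots. Salt can reduce a 35S-driven transcript, so your early favourites might express little while growth is being scored, concealing a real benefit.

Divide each root system between plain solution and 80 mM NaCl, or propagate each event for both treatments. The latter avoids signals passing between halves. Include empty-vector controls, and collect at least three independent pools per event and condition within the scoring week.

For each sample, divide transgene copies by the geometric mean of copies from salt-stable references. Retention is this ratio in salt divided by the ratio in plain solution. Select events with the highest ratio in salt, and report retention with growth, judging declines against replicate scatter.

An isolated decline suggests an insertion effect. A decline across events implicates the construct and leaves a negative growth result inconclusive. In that case, test an unrelated reporter with the same promoter and terminator before altering the coding sequence. How often such losses occur is unknown, but these counts will answer the question for your roots.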